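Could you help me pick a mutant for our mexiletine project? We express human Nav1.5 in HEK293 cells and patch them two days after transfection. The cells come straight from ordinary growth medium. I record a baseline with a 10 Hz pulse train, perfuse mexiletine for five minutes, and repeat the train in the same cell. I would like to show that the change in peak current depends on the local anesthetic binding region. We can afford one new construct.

Make F1760A, the standard choice. It can mislead when cells spend about a day in mexiletine and you measure the extra current after washout. That chaperone-like effect survives F1760A and disappears with Y1767A. Your cells first meet the drug on the rig, and you record minutes later with it still present. You are measuring acute block, for which F1760 is the main determinant.

Transfect wild type and F1760A in parallel on several days. Measure steady-state inactivation for both, and choose a holding potential that gives full availability, probably near −140 mV. Reduce external sodium to about 15 mM to keep good voltage control.

Then run your existing protocol. For tonic block, calculate one minus the ratio of first-pulse current in drug to that at baseline. For use-dependent block, compare the last-to-first pulse ratio before and during drug. Include vehicle perfusion and washout to check for rundown.

Compare the constructs with cells nested within transfections. Much weaker use-dependent block in F1760A would support the usual conclusion that mexiletine acts through this region.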